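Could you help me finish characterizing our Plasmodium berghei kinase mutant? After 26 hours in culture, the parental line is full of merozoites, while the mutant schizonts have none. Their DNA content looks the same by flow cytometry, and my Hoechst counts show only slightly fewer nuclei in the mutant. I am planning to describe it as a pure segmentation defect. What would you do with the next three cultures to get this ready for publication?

Add Giemsa counts first. Your spots may be separated chromosome sets sharing an undivided nucleus, which can make a severe division defect look slight.

From each late culture, score 100 schizonts by Giemsa and 100 by Hoechst for each line. Report "nuclei" and "foci" separately, grouped as 2–5, 6–10 and over 10, and check that they roughly match in segmented parental cells. If mutants often exceed ten foci but rarely ten nuclei, suspect failure of the final division. Support for that interpretation is limited, and crowded nuclei can blur together in Giemsa, so confirm it with an envelope marker.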